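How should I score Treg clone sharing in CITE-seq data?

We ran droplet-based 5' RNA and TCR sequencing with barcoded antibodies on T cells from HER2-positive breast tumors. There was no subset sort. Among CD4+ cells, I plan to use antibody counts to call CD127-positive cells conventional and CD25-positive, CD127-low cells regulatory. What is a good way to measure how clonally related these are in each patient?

Your CD127-positive class will take in cells that also carry CD25. In breast tumors, those cells can have an activated Treg profile and hold many of the clones found in Tregs. Scoring them as conventional can exaggerate the relationship between lineages, whether you detect the antibodies by barcode or by fluorescence.

The biggest improvement is to draw three gates on your background-corrected counts: CD25-negative at any CD127 level, CD25+CD127-low, and CD25+CD127+. Give the last a working label of "activated, Treg-like." Don't filter it out, as you could lose an intermediate state.

Next, check the label against RNA from both other gates in the same tumor. Expect FOXP3, IL2RA, CTLA4, TIGIT and ENTPD1, along with CCR8, LAYN, MAGEH1 and IL1R2 from the tumor Treg program and TNFRSF4, TNFRSF9 and TNFRSF18 from activation. IL7R should persist at a lower level than in conventional cells. The double-positives may be inseparable from Tregs. If they instead lack this program and strongly express CD40LG, TCF7 and ANXA1, they are more likely conventional. Examine individual cells, because pseudobulk can disguise a mixture. Also mark any FOXP3-poor cells rich in CXCL13, PDCD1 and IFNG within your CD25+CD127-low gate, since they may not be regulatory.

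For each patient, convert clone counts to within-gate proportions, x and y, and compute Morisita–Horn similarity, 2Σxy/(Σx² + Σy²), for all three pairs. Add the clones spanning all three gates and the fraction of Tregs whose clones occur in each other gate. Combine gates only to test sensitivity.

In place of subset sort impurity, estimate doublets and gate misassignment. An error of 1–3% can explain a few stray members of a large clone.

The evidence for this phenotype is slim, so your RNA check matters. Don't assume it for blood or other cancers, or infer suppression or conversion direction from it.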